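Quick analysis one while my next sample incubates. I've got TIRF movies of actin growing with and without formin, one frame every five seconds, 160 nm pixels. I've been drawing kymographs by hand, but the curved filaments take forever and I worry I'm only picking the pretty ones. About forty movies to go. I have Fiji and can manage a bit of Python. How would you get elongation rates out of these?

I'd use JFilament in Fiji, which fits curved filaments and follows them between frames.

1. Correct any drift and subtract the background.
2. Number the filaments in an early frame and randomly pick 10 to 15 per movie, with filenames blinded. Exclude only by preset rules, such as crossings or fewer than ten frames.
3. Track them, check the tips and export the coordinates.
4. Fit length against time in Python. At 370 subunits per micron, one pixel per frame is about 12 subunits per second.
5. Plot the distributions, since formin samples often include filaments growing without formin, and use independent experiments as replicates.

Check one movie against your kymographs first. If tracking struggles, trace segmented lines on a maximum projection and batch the kymographs with a macro.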